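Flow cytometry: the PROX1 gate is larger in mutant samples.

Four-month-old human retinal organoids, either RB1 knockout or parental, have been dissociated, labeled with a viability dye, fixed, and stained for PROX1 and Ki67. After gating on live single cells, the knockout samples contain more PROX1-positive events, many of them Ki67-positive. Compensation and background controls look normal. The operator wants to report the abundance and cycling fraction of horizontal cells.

Likely cause: Dividing RB1-deficient cone precursors also express PROX1, so this gate can grow while horizontal cells decline. A second horizontal marker may label them too.

Remedy: Add CRX to the same tube, confirming that it labels tumor cells and spares control horizontal cells. Score Ki67 among PROX1-positive, CRX-negative events, and check cycling ones with a panel containing the progenitor marker VSX2. This gating has not been benchmarked, so measure contamination for each genotype by dividing PROX1-positive, CRX-positive events by all PROX1-positive events, and compare with single-cell sequencing where possible.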